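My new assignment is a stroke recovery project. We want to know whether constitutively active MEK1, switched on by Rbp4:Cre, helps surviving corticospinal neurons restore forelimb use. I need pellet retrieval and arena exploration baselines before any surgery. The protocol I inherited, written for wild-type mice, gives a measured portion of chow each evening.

I cannot reuse that feeding schedule. Rbp4:Cre will switch MEK1 on in the liver too, enlarging it, and such mice can die under even modest chronic restriction. I will feed all groups freely apart from a 2-4 hour fast before each day's 5-minute session, starting at two hours. This is unproven after stroke or over weeks, so I will pilot it with daily health checks, stopping for veterinary advice if anyone sickens. Low exploration could reflect systemic illness, so I will not count it as evidence of a cortical deficit.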